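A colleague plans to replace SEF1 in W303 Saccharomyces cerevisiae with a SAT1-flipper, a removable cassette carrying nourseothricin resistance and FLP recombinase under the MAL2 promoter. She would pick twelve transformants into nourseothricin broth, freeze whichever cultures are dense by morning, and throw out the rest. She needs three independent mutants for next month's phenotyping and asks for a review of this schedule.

Keep all twelve on YPD (yeast extract, peptone, dextrose) agar with 10 or 75 µg/mL nourseothricin, at a dose that stops the parent, and let PCR decide which to freeze. W303 cells with this cassette at SEF1 grow poorly in nourseothricin broth although they grow on the agar, so her overnight step could throw away the very mutants she needs. Before relying on selective broth, she should test it with a verified clone beside the parent. She should bank three independent PCR-confirmed clones, whether or not they cloud a tube.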